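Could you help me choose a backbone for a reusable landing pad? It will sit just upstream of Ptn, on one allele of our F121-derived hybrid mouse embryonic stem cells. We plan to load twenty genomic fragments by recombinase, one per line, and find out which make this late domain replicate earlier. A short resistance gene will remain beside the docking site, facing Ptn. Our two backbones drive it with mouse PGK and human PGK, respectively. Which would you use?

Most people would take mouse PGK for its higher marker expression and compare each loaded line with unedited cells. At this site, however, a short mouse PGK cassette advances replication by itself, so even an inert fragment could look active. The same cassette with human PGK causes no detectable advance. Take the human version and proceed as follows.

1. Build a short, terminated marker. A 2.0-kb hygromycin-TK unit with a polyA signal works. Don't count on rescuing the mouse backbone with an extra terminator. Its effect might come from stronger transcription or readthrough, but it might also come from sequences that act without transcription.

2. Inspect the map as it will be after recombination. The promoter must still drive only the short marker. Human PGK advances timing too when it drives the 96-kb Ptn gene, and no safe maximum transcript length is established.

3. Select in 350 µg/mL hygromycin. Marker expression will be lower than with mouse PGK, but it supports selection.

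4. Keep two independent clones with the empty pad. The marker is still an active gene, and the promoter ranking may change with a different transcription unit or site.

5. Run early/late Repli-seq on both clones and the parental line. Calculate log2(early/late) for each allele in 50-kb windows.

6. In each window, subtract the unedited allele's value from the edited allele's value. Then subtract the corresponding difference in parental cells, since homologs can differ naturally. A positive remainder indicates earlier replication. Add multi-fraction Repli-seq if a small shift in a very late region would affect which fragments you pursue.

7. Decide before loading anything. If the empty pad shifts beyond replicate variation, first try excising the marker, then retest. If it shows no shift at the resolution you need, load the twenty fragments and measure each against the empty pad.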